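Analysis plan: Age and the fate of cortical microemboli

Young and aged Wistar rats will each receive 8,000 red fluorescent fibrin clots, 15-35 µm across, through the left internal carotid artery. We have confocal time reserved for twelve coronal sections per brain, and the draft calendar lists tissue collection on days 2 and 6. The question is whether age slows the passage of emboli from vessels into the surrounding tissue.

Fibrin collection will move into the first hours, because clots this small can become undetectable in rat vessels and parenchyma within a day, despite lasting days in mice. Since the evidence is limited, we will pilot our preparation at 0, 1, 3, 6 and 24 hours and compare ages while clots remain countable. Each injection will include a low, known dose of green polystyrene beads, and rats with few or no beads will be excluded as failed deliveries. Days 2 and 6 will measure bead extravasation only.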